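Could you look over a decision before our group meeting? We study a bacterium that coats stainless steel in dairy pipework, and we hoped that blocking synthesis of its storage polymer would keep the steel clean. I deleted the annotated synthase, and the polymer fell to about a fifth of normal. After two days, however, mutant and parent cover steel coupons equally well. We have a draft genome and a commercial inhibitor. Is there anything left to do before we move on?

Yes, find out whether that synthase has relatives. You have shown that it makes most of the polymer, yet a second copy could govern coating while barely affecting the total. Biofilm in Acinetobacter baumannii depends on just such a minor copy of polyphosphate kinase 1. Other groups' results are mixed, so check the idea in your organism.

Run a protein similarity search against your assembly, and look for unrelated enzymes making the same polymer. If there is only one enzyme, your negative result carries much more weight. Otherwise, delete each copy and put every mutant on coupons, especially any with normal polymer. Match their passage history and phase variant, and combine deletions if none has an effect alone.

Next, verify your inhibitor against each purified isoform and choose a dose that leaves growth intact. Analyze treated and vehicle cultures by two-way ANOVA with genotype, treatment and their interaction, followed by Tukey tests. Look for a mutant that resembles the treated parent and responds no further, although the assay could read lower. Restore that gene to confirm the assignment.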